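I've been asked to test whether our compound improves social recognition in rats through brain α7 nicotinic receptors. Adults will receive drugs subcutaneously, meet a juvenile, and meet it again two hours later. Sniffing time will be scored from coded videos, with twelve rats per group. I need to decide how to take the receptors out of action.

Scorer bias is the obvious concern, but the coded videos deal with that.

What holds my attention is that a blocker would be put in one compartment and expected to work in another. If the partition withholds it, nothing happens, and the target looks irrelevant. Cells separated by a fine-pored insert can show no lipid transfer even though unfiltered medium carries it, possibly because the membrane retains large carriers.

My partition is the blood–brain barrier. A blocker stranded in the circulation would leave recognition improved, and I could discard the right mechanism.

I would normally reach for methyllycaconitine (MLA), but in mice 10 mg/kg may occupy only about 16% of brain α7 receptors, so failure to block settles nothing. Findings differ among labs, and for rats this is a suspicion to test. I'll let measured occupancy choose the drug, starting with NS-6740, which reaches about 98% in mice at 10 mg/kg. That means forebrain radioligand binding against vehicle, in about four rats per dose, on my behavioural schedule. Then I'll pair a nearly saturating dose with a low effective dose of compound, including a blocker-only group.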